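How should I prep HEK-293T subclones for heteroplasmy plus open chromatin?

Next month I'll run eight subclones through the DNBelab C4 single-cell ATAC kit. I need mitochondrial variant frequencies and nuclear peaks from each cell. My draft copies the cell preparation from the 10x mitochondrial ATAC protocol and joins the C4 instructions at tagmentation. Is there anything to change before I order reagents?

Swap the formaldehyde in your draft for cold absolute methanol. The 10x fixation carries over badly to C4, for reasons nobody has pinned down: only around 10–20% of your HEK-293T fragments would be mitochondrial. Methanol takes that to around 60–70%, giving you much more to estimate heteroplasmy from, and transcription start site enrichment improves as well.

Chill the methanol beforehand and leave the cells in 1 mL for 10 minutes on ice. Pellet them (300 × g, 5 minutes, 4°C), wash in 1 mL of cold PBS, then permeabilize and carry on with the kit.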